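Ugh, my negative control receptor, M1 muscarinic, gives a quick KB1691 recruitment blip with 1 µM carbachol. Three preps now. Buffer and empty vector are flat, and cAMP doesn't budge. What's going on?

Most likely you're seeing M1's normal Gq/11 activity. Although KB1691 is used as a Gs sensor, its membrane recruitment can also follow Gq/11 activation, typically as a fast, brief signal. That fits a blip with no cAMP, and three preps with flat controls argue against an addition artifact. It needn't mean the sensor binds Gαq. PLC activation also depletes PIP2, which can shift a localization signal, particularly if your membrane marker has a polybasic anchor.

The other candidate is that M1 really is activating a little Gs, as it can when overexpressed. A brief burst could register without raising bulk cAMP above what phosphodiesterases clear.

To separate them, pretreat with the Gq/11 inhibitor YM-254890 or FR900359 at 1 µM for 30 minutes and keep it in during the read, alongside matched DMSO. Check that it blocks an M1 calcium response and spares your Gs positive control. A blip that vanishes depends on Gq/11, while a surviving one points to Gs coupling. Include 1 µM atropine, which should abolish it either way. If you have Gs knockout cells, test those with and without Gαs added back. A Gq/11 blip should persist without Gαs and disappear with inhibitor. A nonbinding version of the sensor can check for a general membrane effect.

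Cutting the M1 DNA five- to tenfold may remove it, but I'd change the negative control. Try the Gi-coupled µ opioid receptor with DAMGO, confirming that it's expressed and signaling, and keep your test receptor plus antagonist as a second control. Run your test receptor with and without inhibitor too, since it may also activate Gq/11. If the traces differ, report the response with inhibitor as Gs.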